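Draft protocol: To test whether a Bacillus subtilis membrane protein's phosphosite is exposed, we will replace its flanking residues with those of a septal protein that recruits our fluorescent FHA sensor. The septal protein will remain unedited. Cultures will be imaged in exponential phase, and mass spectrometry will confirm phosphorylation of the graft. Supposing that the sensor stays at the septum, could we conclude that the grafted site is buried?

Comments: Failure to phosphorylate the graft is the first alternative most readers would offer, and the mass spectrometry addresses it.

The inference still requires a borrowed segment to be sufficient for binding wherever it is exposed. If recognition also involves another part of the donor, or a competitor takes up most of the probe, an exposed copy can remain empty.

Your graft lacks the septal protein's other surfaces and must compete with it. Such grafts can fail in streptococci, probably for one or both reasons. If Bacillus behaves similarly, you could wrongly call an open site buried. An FHA motif alone doesn't guarantee recruitment, so add these steps.

1. Repeat with the septal protein's threonine changed to alanine. New kinase-dependent and graft-threonine-dependent signal would suggest competition, while none would remain inconclusive.
2. Try domains with different peptide preferences. If all follow the septal protein, suspect phosphosite availability.
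3. Model both whole phosphoproteins with the sensor, seeking donor-only contacts.
4. Mutate those contacts in the donor, the sensor and both, verifying phosphorylation, sensor abundance and absence of aggregates.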